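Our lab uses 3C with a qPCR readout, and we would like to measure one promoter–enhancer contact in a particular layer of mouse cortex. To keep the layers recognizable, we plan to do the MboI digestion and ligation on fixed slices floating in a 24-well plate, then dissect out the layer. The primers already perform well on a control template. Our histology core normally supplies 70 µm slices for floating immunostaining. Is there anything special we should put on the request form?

Ask for 8–10 µm sections, roughly the width of one nucleus. Although you are reading contacts by qPCR, you depend on the same cutting step as tissue Hi-C, and MboI performs poorly in thicker fixed sections. At 70 µm, a weak signal could reflect uncut chromatin and be mistaken for a weak contact. Floating the slice to expose both sides does not solve this.

Specify the fixation too, since that is what makes thin sections manageable. Request small blocks in 1% paraformaldehyde at 17°C for 4 h, a glycine quench, and vibratome cutting in ice-cold PBS. After lysis, give the sections 1.2% SDS at 65°C for an hour, followed by 1% Triton X-100 at 37°C for 15 min, and digest overnight.

This preparation suits cortex, but the upper thickness limit is known only from liver. Have the core cut a few thicknesses, digest each with MboI, and see which turn into a shorter smear on a gel. Do not substitute micrococcal nuclease, which would make the thick ones look acceptable.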